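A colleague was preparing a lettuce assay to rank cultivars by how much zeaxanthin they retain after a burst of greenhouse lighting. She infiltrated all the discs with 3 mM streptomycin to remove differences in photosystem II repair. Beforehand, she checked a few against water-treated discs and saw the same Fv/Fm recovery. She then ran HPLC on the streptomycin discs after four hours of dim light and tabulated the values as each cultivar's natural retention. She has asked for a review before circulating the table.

The water discs never reached the HPLC. Their only role was a fluorescence check, and streptomycin can hold back zeaxanthin epoxidation while leaving Fv/Fm unchanged. The epoxidase's nuclear gene offers no assurance, because the effect seems indirect and may follow the repair block itself.

Retention could be inflated by something like ten percentage points of de-epoxidation, and uneven drug uptake could reorder the cultivars. Support for that figure is slim, so she should measure it in lettuce.

She should repeat each cultivar with water and streptomycin side by side. Discs should be collected before the burst, immediately afterwards and across four hours at 10–20 µmol photons m⁻² s⁻¹. After five minutes of darkness and an Fv/Fm reading, each disc is frozen for HPLC. De-epoxidation is 100 × (zeaxanthin + half the antheraxanthin), divided by the sum of violaxanthin, antheraxanthin and zeaxanthin.

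A slower fall from the same peak reveals the drug's effect. Where none appears, she should verify that treated discs fail to regain Fv/Fm after severe stress. The ranking itself should use the water values.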